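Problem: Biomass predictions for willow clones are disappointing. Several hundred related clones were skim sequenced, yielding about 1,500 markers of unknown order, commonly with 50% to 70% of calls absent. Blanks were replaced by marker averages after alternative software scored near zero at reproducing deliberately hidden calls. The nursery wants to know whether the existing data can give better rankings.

Remedy: Reconsider the rejected software. Prediction pools information across markers, so imputation can help despite near-zero recovery R², especially with this much missing. Impute all clones together by iterative random forest regression, predicting each marker from the others, excluding phenotypes and leaving values unrounded. Fit the same biomass model to this matrix and the mean-filled one on identical, repeated cross-validation folds. Adopt whichever better predicts held-out biomass, checking within families too. Evidence outside cereals is thin, so let that comparison decide. Better rankings do not validate individual filled calls.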